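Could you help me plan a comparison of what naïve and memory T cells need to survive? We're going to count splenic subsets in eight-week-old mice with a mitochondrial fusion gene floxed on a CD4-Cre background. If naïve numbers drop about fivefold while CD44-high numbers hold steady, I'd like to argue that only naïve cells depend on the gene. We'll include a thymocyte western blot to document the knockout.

Genotype the surviving subsets before arguing that memory cells are spared. At eight weeks, sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from the CD4 and CD8 populations, then use genomic PCR to resolve floxed and deleted alleles in all six.

Your steady CD44-high count could consist of cells that never lost the gene, and a clean thymocyte blot cannot exclude that. Subtract the undeleted share before comparing naïve and memory losses. If undeleted cells dominate the CD44-high pool, write that the mutants fail to persist or compete, and drop the claim of sparing.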